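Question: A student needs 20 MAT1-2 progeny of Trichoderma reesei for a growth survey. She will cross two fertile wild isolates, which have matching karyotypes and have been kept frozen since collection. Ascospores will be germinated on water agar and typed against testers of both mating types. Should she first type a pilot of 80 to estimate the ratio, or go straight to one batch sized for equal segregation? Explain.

Model answer: Carry-over of parental conidia is little threat, since they hardly grow on water agar.

Her quota does depend on which offspring survive. When a parent brings rearrangements or induced mutations, some meiotic products can die and deplete linked alleles. This probably explains why mutagenized RutC30 and a CBS999.97 derivative give only about 27% MAT1-2, and such crosses must be sized from their own overall frequency.

Her parents, however, are unmutagenized and have matching chromosomes, which is just the case in which 1:1 is a reasonable default. The pilot would be larger than the job itself.

She should go straight to one batch. Forty viable isolates give 20 MAT1-2 on average, and 51 give about 95% assurance.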